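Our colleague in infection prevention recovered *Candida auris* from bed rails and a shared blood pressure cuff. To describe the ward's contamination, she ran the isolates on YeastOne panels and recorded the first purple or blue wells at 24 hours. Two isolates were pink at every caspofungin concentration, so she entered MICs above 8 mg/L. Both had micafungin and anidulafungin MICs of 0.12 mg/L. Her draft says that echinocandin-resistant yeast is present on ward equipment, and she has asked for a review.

The draft's conclusion is not yet supported. The indicator responds to metabolism, and caspofungin-inhibited wild-type cells can keep a whole row pink, just as a resistant mutant would.

She should repeat both panels and examine the caspofungin wells from below with a magnifying mirror at 24 hours. The MIC is the lowest concentration at which growth is roughly halved relative to the drug-free well, whatever its color. An entry above 8 mg/L is justified only if no well meets that description. The record should state which endpoint she used.

Her color readings for micafungin and anidulafungin should stand, since judging those drugs by growth misses more resistance. Either one exceeding 0.25 mg/L would call for *FKS1* sequencing or confirmation. Her values point toward wild type.

This off-label reading and the screening threshold rest on limited evidence. Before adopting them for ward surveys, she should check them against reference microdilution using sequenced wild types and mutants. Meanwhile, the draft should report the contamination and omit the resistance claim.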